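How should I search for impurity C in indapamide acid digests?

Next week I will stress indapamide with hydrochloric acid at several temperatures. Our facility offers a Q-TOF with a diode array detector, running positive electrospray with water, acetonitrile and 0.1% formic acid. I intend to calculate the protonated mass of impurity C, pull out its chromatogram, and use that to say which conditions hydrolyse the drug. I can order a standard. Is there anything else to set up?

Yes, extract m/z 147.0917 as well as 149.1073. Impurity C may show up mainly as [M+H−2H]⁺, leaving the protonated molecule so weak that your search gives a false negative. Order the standard and use it as follows.

First, dissolve it just before injection and acquire a full scan at low collision energy. Make a separate chromatogram for each mass, starting at ±0.003 Da, and overlay them with the diode array trace.

Second, choose the ion. When both masses track the main UV peak, the hydrogen is most likely lost after the column. Start with 147.0917, compare the two in a spiked digest, and keep the one with the better reproducible signal-to-noise ratio. When 147.0917 is absent or elutes away from that peak, take 149.1073. When you see 147.0917 alone, use it after verifying the standard by NMR or against a new lot, since material that oxidised in the bottle could give the same mass.

Third, identify sample peaks by retention time. Another degradant, 2-methylindol-1-amine, protonates to the same formula, C9H11N2⁺, so no amount of resolving power will tell them apart. If you can obtain it, confirm that your gradient separates the two.

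Fourth, before reporting amounts, check that the ratio of the two ions holds steady across concentrations and through the run.

Finally, don't make impurity C your only sign of hydrolysis. It is a common product, but 0.1 N hydrochloric acid at 70 °C for 24 hours gives dehydro-indapamide, 3-methylcinnoline and 4-chloro-3-sulfamoylbenzoic acid with no detectable impurity C. The benzoic acid needs negative mode, at 233.9633. Run every digest in both polarities, and judge each condition by comparing the amounts of products with the loss of indapamide, for example by quantitative NMR.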